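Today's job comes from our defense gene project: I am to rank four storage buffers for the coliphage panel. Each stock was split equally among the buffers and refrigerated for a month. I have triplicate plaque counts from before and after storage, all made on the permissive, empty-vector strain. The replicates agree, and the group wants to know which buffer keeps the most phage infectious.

Do I need to follow replication in liquid before ranking these? That matters when a lawn carries a defense gene, which may reduce progeny without reducing the number of plaques. These lawns carry no such gene, and the quantity I want is the number of particles still able to infect. Plaque counts measure that directly. I will calculate each titer as plaques divided by the product of plated volume and dilution, divide the stored titer by the starting titer, and rank the buffers for each phage by the fraction remaining, with its uncertainty.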